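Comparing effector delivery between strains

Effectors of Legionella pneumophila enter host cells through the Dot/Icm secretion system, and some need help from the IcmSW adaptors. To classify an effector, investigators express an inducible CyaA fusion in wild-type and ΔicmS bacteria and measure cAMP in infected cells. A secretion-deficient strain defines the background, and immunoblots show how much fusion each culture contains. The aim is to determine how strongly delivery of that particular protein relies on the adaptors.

The most consequential choice is when to harvest. Infections customarily use post-exponential bacteria, but without IcmS, the onset of stationary phase triggers degradation of the coupling protein DotL by ClpAP. Export then declines even for effectors that need no adaptor. Equalizing growth phase and expression leaves this bias intact, since the wild type retains its DotL.

Exponentially growing bacteria can already secrete, so the assay can precede the damage. Locate the decline by blotting hourly samples for DotL. Start IPTG induction in early exponential phase, continue for approximately 2.5 hours, and take both cultures in late exponential phase, with density still rising and DotL undiminished. Wash them, centrifuge equal numbers onto differentiated U937 cells, and measure cAMP after one hour.

Calculate relative export as (mutant cAMP − background) / (wild-type cAMP − background). The independent control RalF should lie near one, and the dependent control SdeA far below it. A low RalF ratio despite equal expression calls for an earlier harvest. The size of the stationary-phase bias is not well defined, but assaying RalF at both phases provides a local estimate.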